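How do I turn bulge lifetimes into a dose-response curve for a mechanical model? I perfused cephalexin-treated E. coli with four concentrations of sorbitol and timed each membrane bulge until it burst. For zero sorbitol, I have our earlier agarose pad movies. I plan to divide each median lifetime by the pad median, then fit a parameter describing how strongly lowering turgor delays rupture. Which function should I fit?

Best answer: Lifetimes like yours arise as a wall defect widens and the bulge grows, raising membrane tension, pR/2 for turgor p and radius R, until the membrane fails. Even gentle flow can detach a bulge, which then stops growing and lingers. Every sorbitol point on your curve includes flow while the zero does not, so any function would absorb the flow effect into your turgor parameter.

Before fitting, replace the zero with a sorbitol-free run using the same device, flow rate, cephalexin dose and medium switch. Then rescore the movies, marking detachment whenever a gap opens or a bulge moves independently of its cell. Report the detached fraction at each concentration, and show lifetimes with and without those bulges.

Fit the model to rupture while attached, with detachment as a competing outcome. Simply deleting detached bulges also biases the fit, since long-lived ones have more chances to detach. Censor bulges that leave view or outlast the movie.

How much delay detachment explains is unsettled, so check whether your longest radius traces flatten after separation.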